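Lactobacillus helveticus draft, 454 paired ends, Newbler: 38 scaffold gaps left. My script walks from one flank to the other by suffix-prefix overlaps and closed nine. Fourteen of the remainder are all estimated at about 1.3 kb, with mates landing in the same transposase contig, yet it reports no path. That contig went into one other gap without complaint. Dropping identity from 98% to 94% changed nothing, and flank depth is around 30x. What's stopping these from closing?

Most likely your script demands end-to-end overlaps. Newbler collapsed the insertion sequence copies into one contig, whose tip can carry flanking sequence from just one locus. It fits that gap, but elsewhere the tip is unrelated, so lowering identity won't help. Work down this list on one failing gap.

1. BLASTN the gap-facing 1 kb of each flank against that contig, in both orientations. Look for overlaps above 95% identity that stop short of its tip, and check whether the tip matches the successful gap's flank. Accept these overlaps, trim the tip in favour of the unique flank, then merge, counting each overlap once.
2. Your first placement may also have marked the contig as used. Reset the visited set for each gap and allow repeat reuse. Fifteen copies should give it roughly 450x depth.
3. If there is no local overlap, the contigs may simply abut. Follow the connections in 454ContigGraph.txt, or bridge the junctions with reads.

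Check that each fill adds about 1.3 kb. The transposase contig is a consensus, so polish each insertion using reads whose mates anchor in its unique flanks. For any leftovers, PCR across the gap and Sanger sequence from both ends.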